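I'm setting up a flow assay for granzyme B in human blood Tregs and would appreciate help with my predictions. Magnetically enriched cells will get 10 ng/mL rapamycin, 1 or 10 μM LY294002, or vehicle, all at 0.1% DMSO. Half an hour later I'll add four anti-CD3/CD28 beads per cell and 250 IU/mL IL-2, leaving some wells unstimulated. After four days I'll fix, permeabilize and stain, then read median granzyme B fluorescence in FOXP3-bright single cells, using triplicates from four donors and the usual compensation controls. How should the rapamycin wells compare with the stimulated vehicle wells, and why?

Resting blood Tregs contain little granzyme B, so your signal has to be made during culture. CD3, CD28 and IL-2 signals drive its production with support from PI3K and mTOR. Rapamycin arrives before stimulation and should restrain that induction from the outset.

Once made, granzyme B is stored in granules, secreted or diluted by division, and you measure only what remains. Vehicle cells will divide more and may secrete more, which could narrow the gap. To reverse it, those losses would have to outweigh strong, continuing synthesis, which is unlikely.

Protein could also be lost from dying cells, making toxicity look like inhibition. However, Tregs supplied with IL-2 tolerate this dose, about 11 nM, well, and are routinely expanded in more. Dead cells would have to make up a large share of your gate to collapse the median. Toxicity is more plausible with 10 μM LY294002, and a fixable viability dye would reveal it.

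Fixation then retains the stored protein, leaving the gate as the last filter. Contaminating conventional T cells can acquire FOXP3 on activation, but they are generally dimmer, and a small minority would barely shift a median.

Expect the rapamycin wells to show markedly lower granzyme B than stimulated vehicle wells, probably approaching unstimulated levels, because mTORC1 inhibition curtails the growth and effector programme that induces it. The cells should be smaller and less expanded but largely viable and still FOXP3-bright. LY294002 should act in the same direction, more strongly at 10 μM.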